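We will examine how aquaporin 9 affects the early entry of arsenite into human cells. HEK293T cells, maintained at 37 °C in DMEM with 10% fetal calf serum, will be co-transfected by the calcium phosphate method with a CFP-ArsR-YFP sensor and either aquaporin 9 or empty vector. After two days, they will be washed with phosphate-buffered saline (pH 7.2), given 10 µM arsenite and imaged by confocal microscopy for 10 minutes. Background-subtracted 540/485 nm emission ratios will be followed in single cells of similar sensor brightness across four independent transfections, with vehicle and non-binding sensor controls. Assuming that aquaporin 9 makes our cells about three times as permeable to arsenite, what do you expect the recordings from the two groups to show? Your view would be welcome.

I expect the ratio to move in the same direction in both groups, but sooner and more steeply with aquaporin 9. The initial slope should be roughly three times that of the empty-vector cells, provided that mixing and sensor binding are fast compared with entry. The vehicle and non-binding sensor traces should stay essentially flat.

At pH 7.2, arsenite is almost entirely uncharged As(OH)₃, which passes through aquaglyceroporins. At first there is almost none inside, so influx is proportional to permeability. Control cells will still respond through their own entry routes. As arsenite accumulates and the sensor fills, the curves will bend and the gap will narrow, because a channel speeds equilibration without concentrating its substrate. For illustration, a half-time of six minutes in controls would become about two with aquaporin 9. The controls may or may not catch up by ten minutes, and individual cells will vary with channel expression.

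Arsenite is toxic, so it is fair to ask whether these traces could come from injured cells. That would require membrane leakage or a substantial change in pH or ATP within the recording. At 10 µM, such injury generally takes many hours, and even acute stress granule experiments typically use around 500 µM for half an hour or more. Tripling the entry rate does not bring a ten-minute exposure near that, and the most informative data come from the first minute or two. A general disturbance of fluorescence would also appear with the non-binding sensor. Toxicity should therefore not affect the comparison.

The design is sound as proposed. Normalise each cell to its baseline, image every few seconds at first, and compare initial slopes or half-times, using the four transfections as the replicates.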